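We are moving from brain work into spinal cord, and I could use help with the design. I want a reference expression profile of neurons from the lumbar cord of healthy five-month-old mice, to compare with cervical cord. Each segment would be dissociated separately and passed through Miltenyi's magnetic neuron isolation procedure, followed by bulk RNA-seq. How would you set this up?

Your reads will come from every cell that escapes the magnet, since the kit selects neurons only by leaving them unlabelled. In adult brain and combined brain and cord preparations, the escapees can include many oligodendrocytes or endothelial cells, with outcomes differing among labs. In your segments, unequal carryover would look like regional neuronal expression.

Pilot both cord levels as follows.

1. Reserve some starting suspension, then isolate as usual.
2. Count the recovered cells and quantify their RNA.
3. Compare starting and recovered material by RT-qPCR, normalising Olig2, Cldn5, Pecam1, Kcnj8, Aif1 and Gfap to Map2. Steep declines in all six mean the kit is sufficient.
4. Where Olig2 remains high, add anti-O4 MicroBead depletion before the cocktail for both levels, and repeat the panel. This improves purity in heavily contaminated brain plus cord.
5. Where Cldn5 and Pecam1 remain high, try CD31 MicroBeads on half a suspension, as their payoff is uncertain. Adopt them if those markers fall and enough cells survive.

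Short segments may supply very little RNA. If either level gives under about 100 ng, use one low-input protocol, such as MACE-seq, for both.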